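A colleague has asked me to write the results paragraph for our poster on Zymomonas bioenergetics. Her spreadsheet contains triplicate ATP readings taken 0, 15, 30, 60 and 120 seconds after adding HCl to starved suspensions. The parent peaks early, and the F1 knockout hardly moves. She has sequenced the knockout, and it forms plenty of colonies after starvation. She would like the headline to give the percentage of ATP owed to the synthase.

Colonies tell me that the knockout recovers on rich medium. What I need to know is whether it could make ATP at the moment the acid arrived. Starvation can leave an F1 knockout weak even at glycolytic ATP production, and using such cells as zero would push our percentage toward 100 regardless of the truth. An FO knockout with working metabolism can still show an acid response.

So my draft will read, "The rise is consistent with synthase activity, although general metabolic impairment of the knockout remains possible." A percentage needs another run.

I'll ask her to add an FO knockout and check both mutants for lingering wild-type copies, given the polyploidy. Because they need oxygen and dislike acid, all cultures should share the same aeration at about pH 6. Starvation will last around three hours at 30 °C in 100 mM potassium phosphate (pH 6.9) containing 2 mM magnesium sulfate.

The essential change is that each starved suspension, parent included, supplies a 5 mM glucose tube next to its acid and mock tubes. We'll pulse in 10 mM phosphate, finding beforehand how much HCl lowers it by 3.5 pH units.

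My spreadsheet needs ATP per biomass next to fold change, since the starting pools could differ. At each time, R is the treated tube's change from zero less the mock tube's change.

Then glucose decides. Any knockout lagging badly behind the parent drops out of the calculation. With one that matches, our provisional acid figure is 100 × [R(parent) − R(knockout)] / R(parent), and the remainder is unexplained. With none, we print no percentage.

I'd also compare ATP hydrolysis in washed membranes, with a parent sample inhibited by 100 µM DCCD for 30 minutes. That can reveal active F1 in the FO knockout, although it cannot show that this F1 made the remainder.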